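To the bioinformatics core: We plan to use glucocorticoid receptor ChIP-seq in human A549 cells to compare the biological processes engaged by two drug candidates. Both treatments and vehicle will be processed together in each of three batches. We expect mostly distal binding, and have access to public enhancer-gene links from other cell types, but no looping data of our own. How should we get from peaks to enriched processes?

Batch effects are the usual concern in a drug comparison, but having every treatment in every batch keeps them from being confounded with the drugs.

The consequential choice is between two sources of labels, one well supported but patchy, the other crude but always available. Relying on the crude one mislabels some cases. Relying on the patchy one erases many, which weakens any test that depends on accumulated counts.

For your peaks, the crude source is proximity, which misses targets beyond an intervening gene. The patchy source is the public links. Using those alone would remove real receptor sites, and you could conclude that a drug spares a process that it actually engages.

We recommend links wherever they exist and the nearest gene everywhere else, because links only improve on nearest-gene enrichment with that backstop in place.

Give peaks within 5 kb of a start site to the nearest gene. Define enhancers from DNase sites and CAGE data pooled across cell types, with promoter windows trimmed away. Otherwise keep their boundaries as published, since extending them to 1 kb is, empirically, far likelier to hurt than help. Combine direct ChIA-PET contacts with CAGE and DNase correlations, allowing several targets per enhancer. Pooled links do about as well as matched ones, so you needn't generate loops. Finally, assign every distal peak still without a target to the nearest start site, and run Poly-Enrich with this same map for both drugs.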